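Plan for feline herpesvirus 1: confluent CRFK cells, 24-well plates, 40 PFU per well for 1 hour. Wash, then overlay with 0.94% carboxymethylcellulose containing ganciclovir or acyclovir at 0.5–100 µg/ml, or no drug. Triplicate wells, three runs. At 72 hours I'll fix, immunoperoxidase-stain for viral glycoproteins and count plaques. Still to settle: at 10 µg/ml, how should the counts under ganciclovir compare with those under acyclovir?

Let's first put the drugs on the same scale. At 10 µg/ml we have about 39 µM ganciclovir and 44 µM acyclovir, so we are essentially comparing potency. Both need phosphorylation by the viral thymidine kinase, and acyclovir is poorly activated in cells infected with this virus. Ganciclovir is roughly ten times more potent, with half-maximal inhibition at a few µg/ml or less, against tens for acyclovir.

Could we be losing plaques because the cells are poisoned? That would need substantial monolayer damage at this dose. Confluent cells divide little, and uninfected cells activate either drug poorly, so that is unlikely over 72 hours. Toxicity deserves more attention near 100 µg/ml.

We might also worry that immunostaining picks up tiny, arrested foci and hides inhibition. That can lift the counts somewhat, but ganciclovir should be well above its half-maximal concentration, and scoring only multicellular foci should preserve the gap.

So we expect clearly fewer plaques under ganciclovir. If untreated wells give about 40, a rough prediction is zero to ten small foci with ganciclovir, against 25 to 40 with acyclovir, probably smaller than the untreated plaques.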